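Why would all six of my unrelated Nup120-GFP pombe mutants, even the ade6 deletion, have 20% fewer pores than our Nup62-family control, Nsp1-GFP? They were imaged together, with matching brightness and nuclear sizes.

The likeliest cause is the tag, because all your mutants carry Nup120-GFP and your control carries Nsp1-GFP. In pombe, different tagged nucleoporins can give reproducibly different SIM counts even at matching brightness, so mutants and control need the same marker. Deleting ade6 shouldn't affect pores, so the same drop in all six suggests that none of the mutations is changing pore number.

There are three ways you could get this offset, in the order I'd suspect them:

- The two labels may be detected differently, with no pores lost and nothing wrong with either tag. Why markers differ is unresolved, so you have to measure the offset. Vary the detection threshold on your existing images to check that your settings aren't contributing.
- Nup120-GFP may be slightly impaired, though a lower count alone doesn't show that. Nup120 is a Y-complex scaffold protein, and compromising it can reduce assembly or cluster pores so that several count as one. Look for uneven rims and poor growth at 36°C, and switch tags if you see either.
- The Nup120-GFP parent may carry a background variant inherited by all six. A backcross would show whether the low count separates from the tag.

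The deciding experiment is to image wild-type Nup120-GFP, ideally the actual parent, alongside Nsp1-GFP and the ade6 deletion. Grow them to mid-log in the same adenine-supplemented medium, and count about 50 nuclei per strain from cells of similar length in each of three cultures.

If the parent is also 20% low, it becomes your proper control. Include it in every experiment and divide each mutant's pore density by that day's control mean, since counts also vary between replicates. If it matches Nsp1-GFP, look for something shared in how the mutants were made or grown, such as selection drug in their medium. To distinguish real pore loss from a labeling difference, you could also count a common marker, such as Nsp1-mCherry, with and without Nup120-GFP.

Your existing data are still useful. Treat the ade6 deletion as a provisional control and compare the other five against it. If the tag proves impaired, cross the mutants you care about into Nsp1-GFP before ruling out subtle effects.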